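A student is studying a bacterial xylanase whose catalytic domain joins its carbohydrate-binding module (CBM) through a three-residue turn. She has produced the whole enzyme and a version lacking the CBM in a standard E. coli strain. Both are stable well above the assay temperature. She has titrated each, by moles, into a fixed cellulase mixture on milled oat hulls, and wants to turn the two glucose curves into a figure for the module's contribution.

Such curves arise because xylanase clears xylan that shields cellulose, so glucose release rises with dose. Let D be the molar dose reaching a chosen yield at a fixed time. Deleting a CBM leaves the catalytic domain plus any linker, so the measured ratio factors as follows:

D(deletion)/D(whole) = [D(bare domain)/D(whole)] × [D(deletion)/D(bare domain)].

The first factor is the net benefit of the module with its linker. The second is the leftover linker's effect. A long, glycosylated linker can push that factor well above one and inflate the apparent benefit, which calls for making both truncations. Findings vary between labs, so anyone with such a linker should check by titrating both.

Here, however, the connection is three residues long, and the host does not glycosylate it. The deletion is effectively the bare domain already, so the second factor reduces to one and the ordinary comparison is right:

CBM benefit = D(deletion)/D(whole).

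She should interpolate both doses at several shared yields below the plateau and report the ratios with their uncertainty. No third construct is needed.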